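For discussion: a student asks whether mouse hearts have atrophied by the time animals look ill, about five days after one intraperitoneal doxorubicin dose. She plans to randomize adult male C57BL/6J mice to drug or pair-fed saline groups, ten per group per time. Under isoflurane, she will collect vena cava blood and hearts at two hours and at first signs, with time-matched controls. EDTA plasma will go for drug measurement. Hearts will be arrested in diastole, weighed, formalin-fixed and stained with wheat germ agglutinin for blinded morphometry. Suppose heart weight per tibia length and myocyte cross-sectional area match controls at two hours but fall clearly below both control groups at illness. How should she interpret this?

Heart weight reflects tissue, water and retained blood, while myocyte area reflects cell size, contraction state and sectioning angle. She should therefore ask whether both could fall without any loss of muscle.

Less retained blood could lighten a heart but would not narrow its myocytes. Cell death could also lower weight, but would not by itself make the survivors smaller. Diastolic arrest standardizes contraction, and fixation shrinkage and oblique sectioning should affect the groups similarly. Tibia length avoids the distortion of normalizing to a falling body weight. Doxorubicin is fluorescent, but its signal is largely nuclear, whereas wheat germ agglutinin outlines cell borders. Cardiac drug levels should also be much higher at two hours, when the measurements matched, making optical interference unlikely.

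Systemic illness is the more serious alternative. These mice eat less, which alone can shrink the heart, but the time-matched, pair-fed controls share that restriction. Pair-feeding does not fully match hydration, so water loss could contribute. However, fluid loss from the gut is largely extracellular and myocytes regulate their volume, making it a weak explanation for a clear fall in both mass and cell area. Reduced cardiac loading, poor absorption or inflammation after intraperitoneal dosing could also shrink myocytes, but those would be causes of atrophy, and she is asking only whether it has occurred. Likewise, little drug in plasma at five days would not undermine the finding, because injury outlasts circulating drug.

She can be reasonably confident that the hearts have atrophied by the time the mice look ill, beyond what reduced food intake explains. That does not establish a direct action on myocytes or show that atrophy causes the illness. For the question she is asking, she should go ahead as planned.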